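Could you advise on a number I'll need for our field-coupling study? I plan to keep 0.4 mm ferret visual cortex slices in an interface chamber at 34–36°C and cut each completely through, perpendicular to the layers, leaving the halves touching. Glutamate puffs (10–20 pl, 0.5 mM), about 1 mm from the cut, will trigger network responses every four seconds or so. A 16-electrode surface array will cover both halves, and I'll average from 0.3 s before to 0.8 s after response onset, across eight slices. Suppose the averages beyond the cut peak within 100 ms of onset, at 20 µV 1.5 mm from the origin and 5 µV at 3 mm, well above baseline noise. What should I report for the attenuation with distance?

The signal begins with a puff containing 5 to 10 fmol of glutamate, which could in principle cross the cut and excite the other half. With a diffusion coefficient of roughly 0.3 to 0.8 µm²/ms, however, travelling 1 mm takes minutes, and the 1.5 mm site is farther still. Arrival within 100 ms would require transport thousands of times faster. Dilution and uptake also remove most of this tiny dose, and any residue from repeated puffs would form a slow background without a sharp, time-locked peak. Glutamate spread therefore cannot reasonably explain the averages.

The puff next becomes network activity, whose synaptic propagation stops at a complete cut, while its extracellular current passes through the touching tissue and fluid. The far half can generate its own slow oscillations, but unrelated events tend to average away. Weak entrainment is possible, although it would be expected to add a later, broader component. Small, prompt peaks that decline with distance fit passive field spread well.

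Finally, the voltages are assigned distances from the origin. The active region can spread towards the cut, so the effective source may be nearer the electrodes than the puff site is. This leaves the measured amplitude ratio intact but matters when naming a decay law. A fourfold fall between 1.5 and 3 mm matches an inverse square, whereas the same sites measured from the cut, at about 0.5 and 2 mm, match an inverse first power. Two points cannot distinguish either from an exponential.

The number to report is a fourfold attenuation, or 75% (12 dB), between 1.5 and 3 mm from the origin, attributable to electric field spread under these interface conditions. If a length constant is needed, the effective exponential value over that interval is 1.5 mm divided by ln 4, or about 1.1 mm. Any claim about the shape of the decay should come from fitting the full array in each slice.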